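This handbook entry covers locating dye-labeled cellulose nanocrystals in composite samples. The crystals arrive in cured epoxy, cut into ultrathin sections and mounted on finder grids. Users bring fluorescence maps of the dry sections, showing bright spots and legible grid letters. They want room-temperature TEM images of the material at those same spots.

These paired images come from viewing one grid twice, so they correspond if nothing moves in between. Crystals imaged in water can shift and clump on drying, and need depositing in 1% gelatin. Here, cured epoxy already holds them, so follow the ordinary routine.

1. Note each spot's grid letter, so that you can find its square again.
2. Finish all fluorescence imaging first, because electrons damage the label.
3. Transfer the grid directly to TEM, since there is no liquid to evaporate.
4. Align on landmarks and section edges, because magnification and orientation differ between instruments.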